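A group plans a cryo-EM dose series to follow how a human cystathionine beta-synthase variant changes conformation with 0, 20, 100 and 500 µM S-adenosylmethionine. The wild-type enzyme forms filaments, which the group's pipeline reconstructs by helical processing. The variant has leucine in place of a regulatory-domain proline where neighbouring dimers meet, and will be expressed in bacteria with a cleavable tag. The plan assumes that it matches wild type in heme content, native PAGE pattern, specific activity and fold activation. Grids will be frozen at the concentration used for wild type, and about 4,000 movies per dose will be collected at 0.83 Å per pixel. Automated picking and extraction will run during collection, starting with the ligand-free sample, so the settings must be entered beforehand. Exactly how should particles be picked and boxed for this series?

The obvious choice is to trace filaments with the wild-type settings, which works only if the variant forms filaments on the grid.

A cleaved tag is unlikely to interfere, and matching the wild-type concentration removes dilution as a difference. The substitution is harder to dismiss. Replacing proline where dimers meet could weaken or reshape the contact that builds the filament. Normal heme content, activity and activation would not exclude this, since dimers can bind heme, catalyse and respond to S-adenosylmethionine. A matching native gel would be more reassuring, but that match is assumed, and oligomer bands do not establish long, regular helices.

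The ligand also rearranges the regulatory domains, so assembly could vary with dose. A filament tracer might then discard dimers and short stacks, biasing the comparison. A general picker can recover these along with filament segments, at the cost of more junk and no initial estimate of filament direction.

The series should therefore use template-free blob picking, with filament tracing off and identical settings at all four doses. Suitable starting values are diameters of 80 to 180 Å and a minimum separation of 50 Å, roughly one dimer step along a filament. Extraction should use 448-pixel boxes, spanning 448 × 0.83 ≈ 372 Å, binned twofold for initial classification. No helical symmetry should be imposed until classes show a repeat, after which filaments can be retraced from the saved micrographs and their rise and twist determined for each state.

Filaments may well persist, possibly alongside shorter assemblies, but their proportion is uncertain. Confidence is fairly high that these settings will capture either outcome. The one precaution is to inspect the first few hundred micrographs and their class averages at each dose for missed particles.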